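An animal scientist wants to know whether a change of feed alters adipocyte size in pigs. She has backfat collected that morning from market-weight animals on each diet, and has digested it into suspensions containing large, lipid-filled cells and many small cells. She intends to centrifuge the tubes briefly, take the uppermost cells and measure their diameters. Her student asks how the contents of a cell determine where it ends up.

Collect and wash the floating layer as planned. A cell with lipid volume fraction f combines fat at 0.91 g/mL with other contents at about 1.06 g/mL, giving a density of 0.91f + 1.06(1 − f). This falls below the buffer's 1.00 when f exceeds 0.4.

Adipocytes differentiated in culture may sink or float, for reasons still unknown, so they require inspection of both fractions. These cells matured in the pig, however, and one droplet nearly fills each. With f approaching 1, they rise, and skimming is appropriate.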